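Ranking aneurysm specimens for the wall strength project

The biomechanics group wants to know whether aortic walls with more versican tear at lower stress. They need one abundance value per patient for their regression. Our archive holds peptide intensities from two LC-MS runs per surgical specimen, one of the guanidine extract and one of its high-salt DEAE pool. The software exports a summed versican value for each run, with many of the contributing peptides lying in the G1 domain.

1. Build the ranking from G1 peptides in the unfractionated runs, and label it total extractable G1. Cleaved G1 lacking glycosaminoglycans elutes before the high-salt pool, so expect weaker G1 there despite roughly threefold enrichment of proteoglycans overall. A wall rich in cleaved versican could otherwise rank low, and the regression would confuse cleavage with abundance.
2. Replace the software's total with separate domain values. G1 losses and C-terminal G3 gains can cancel in a sum.
3. Check the paired runs at equal peptide loading. Sum intensities in 50-residue bins and plot log2(pool/extract) along the protein. Negative G1 bins reveal the loss. The supporting evidence is too thin to supply a correction factor for any peptide.
4. Offer high-salt G1 and G3 as separate secondary predictors describing chain-bearing material. Do not label G3 as intact versican, because C-terminal fragments also contain it.
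5. Immunoblot retained fractions before releasing the table. Versikine, the cleaved G1 fragment, should favour the extract and early fractions, while large versican should elute late. This distinguishes fragment separation from column failure.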